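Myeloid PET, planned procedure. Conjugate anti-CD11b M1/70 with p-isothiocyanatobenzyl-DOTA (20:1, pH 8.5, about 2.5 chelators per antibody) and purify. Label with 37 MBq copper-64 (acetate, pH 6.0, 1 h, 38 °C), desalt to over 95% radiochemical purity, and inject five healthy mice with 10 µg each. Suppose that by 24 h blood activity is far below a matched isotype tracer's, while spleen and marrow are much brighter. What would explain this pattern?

Your healthy mice already carry a large, accessible pool of CD11b on neutrophils, monocytes and their precursors, and the sinusoids of marrow and spleen let antibody reach it quickly. Ten micrograms of IgG is about 67 pmol, or 4 × 10^13 molecules. Roughly 10^8 myeloid cells with around 10^5 sites each offer capacity of the same order, so binding and internalisation can remove much of your dose.

Could copper loss imitate this? Copper-DOTA does release some metal in vivo, but that goes mainly to liver and should affect the matched isotype similarly. Aggregated or damaged antibody could also be cleared by phagocytes, and desalting would not remove aggregates. However, 2.5 chelators per antibody and labelling at 38 °C are mild. A large fraction of M1/70 alone would have to be damaged, and that would favour liver uptake. Ordinary Fc-mediated uptake is shared by the isotype.

The likeliest explanation is a specific CD11b antigen sink. At this low dose, normal myeloid cells in spleen and marrow capture the tracer and deplete it from blood, while the isotype keeps circulating. Adding excess unlabelled M1/70 should lower spleen and marrow uptake and raise blood activity towards the isotype level.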